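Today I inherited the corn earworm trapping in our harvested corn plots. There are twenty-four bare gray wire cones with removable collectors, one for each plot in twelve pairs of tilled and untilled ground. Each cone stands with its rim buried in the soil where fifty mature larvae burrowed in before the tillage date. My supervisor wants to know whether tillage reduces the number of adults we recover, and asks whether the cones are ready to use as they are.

Gray cones make me pause, because they can underperform as pheromone traps. In that job, a male flying at night has to locate the trap, apparently using its brightness against foliage along with the odor. White cheesecloth helps there.

These rims are buried, though. Every moth I want to count comes out of the ground already inside its cone and climbs or flutters up to the collector. None has to find the trap from outside, so I have no reason to brighten it. I'll use the cones as they are and run an ordinary emergence count.

1. I'll inspect the mesh and seams, mend holes, stake each cone and pack soil around the rim.
2. I'll confirm that all cones cover the same area, that their funnels are clear and that the collectors fit tightly. No lures are needed.
3. I'll label each with its pair and treatment, and check the record of fifty larvae per plot.
4. Every morning I'll empty the collectors, identify and sex the moths, and look for adults remaining under the cones. Dead adults count as emerged too. I'll remove them all so that none is counted twice.
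5. I'll note ants, flooding and lifted rims, since these can cause losses.
6. I'll continue through the expected emergence period. If the pupae have entered diapause, that means maintaining the cones into next season.
7. For each plot, I'll divide total adults by fifty. Within each pair, I'll subtract the tilled proportion from the untilled proportion.
8. I'll report the mean of the twelve differences. If they look reasonably normal, the 95 percent confidence interval is that mean plus or minus 2.20 times their standard deviation divided by the square root of twelve.

An interval entirely above zero would support lower adult recovery after tillage. I'll tell my supervisor that we can begin once the seams and rims pass inspection.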